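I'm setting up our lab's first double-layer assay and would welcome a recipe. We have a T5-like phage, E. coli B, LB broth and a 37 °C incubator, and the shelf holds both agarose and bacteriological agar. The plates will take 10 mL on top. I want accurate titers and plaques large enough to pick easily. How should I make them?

The choice still open is the medium through which your signal must grow. Whenever visibility depends on spreading, a tougher gel probably confines the spread, so marks are smaller and some are overlooked. For you, either a stronger gelling agent or more of it would mean tiny plaques and an underestimated stock.

Leave the agarose on the shelf, pure as it is. At 0.3%, expect it to give half the plaque width of agar and about two-thirds of the count. Skip the traditional 0.5–0.75% agar too, which can lower titers severalfold. Dissolve 3 g of ordinary agar per liter of broth, pour it over a 1.5% base, and leave it level for 30 minutes. Then try 0.2%, 0.3% and 0.5% with one dilution series, in duplicate, in three independent runs. Stay with 0.3% provided that the count has flattened out by that point.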